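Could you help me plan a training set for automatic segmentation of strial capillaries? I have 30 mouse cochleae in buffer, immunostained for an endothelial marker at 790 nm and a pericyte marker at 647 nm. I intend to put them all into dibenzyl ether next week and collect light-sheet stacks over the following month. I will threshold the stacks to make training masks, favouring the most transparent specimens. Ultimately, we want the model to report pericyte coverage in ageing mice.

Change the clearing schedule before making any masks. Beyond a week or two in dibenzyl ether, the stria itself starts to fluoresce in both your channels, almost always at 790 nm, and can outshine the antibodies. Thresholding could label that glow as vessels or pericytes, and your model would learn the mistake. Pigment fades over the same period, so favouring transparent specimens may select the worst backgrounds. Neither shuffling acquisition order nor subtracting adjacent tissue will repair the masks.

For a month of acquisition, use ethyl cinnamate (ECi), in which staining and background remain steady for several weeks.

First, take one cochlea through the procedure and confirm that both markers are visible, since ECi leaves more strial pigment. Remove excess bone and external vessels, then set it in 1% low-melt agarose with the modiolus at right angles to the optical path. Pass it through 20, 40, 60, 80 and 100% ethanol, one hour apiece, and leave it overnight in fresh absolute ethanol. Transfer it directly to ECi for at least a night. Never rock or shake the tubes, as this can tear the organ of Corti. Inverting them occasionally during dehydration is enough. If the markers show well, process the rest and keep them in darkness at room temperature.

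If pigment hides the capillaries, dehydrate one session's specimens about three days ahead. Continue with 2:1 dichloromethane and ethanol for three hours, two 15-minute changes of pure dichloromethane, and roughly a day in dibenzyl ether. Scan within the week. Uncleared specimens can reasonably wait dark in PBS with azide at 4 °C, though that is untested.

Before training, graph regional brightness against storage time in each channel, using no-primary controls processed alongside. Exclude storage times at which their stria brightens. Include old animals in this check, because the timings are qualitative and come from a single pigmented strain. Then build masks from the stacks that pass.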